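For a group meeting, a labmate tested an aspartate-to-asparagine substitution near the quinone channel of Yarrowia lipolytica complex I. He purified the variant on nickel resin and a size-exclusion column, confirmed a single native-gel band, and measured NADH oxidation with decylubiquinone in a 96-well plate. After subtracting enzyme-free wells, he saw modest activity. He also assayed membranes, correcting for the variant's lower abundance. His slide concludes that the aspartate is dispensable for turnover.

That conclusion should wait for an assay with deamino-NADH (dNADH). Yarrowia membranes contain a second NADH:quinone reductase, NDH2, and unpredictable amounts can remain after both chromatography steps. Neither a clean native gel nor enzyme-free wells exclude it. All of the modest activity could be its work. Because NDH2 hardly oxidizes dNADH, changing the donor settles the matter.

He should first check each preparation on an SDS gel for an additional band around 60 kDa, confirming its identity by mass spectrometry if needed. He should then fill wells with 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C, adding 0.5 µg/mL purified enzyme and 200 µM decylubiquinone. Half the wells receive 1 µM piericidin A. Reactions begin with 200 µM dNADH, with a duplicate set receiving NADH, and wild type goes on the same plate.

The linear decrease in A340 minus A380 gives the rate in µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL). He needs the actual liquid path length of the wells.

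Activity that escapes piericidin only when NADH is the donor implicates NDH2. A dNADH rate that equals inhibited wild type and is unchanged by piericidin is background. A clearly higher dNADH rate shows turnover, and if it remains high with piericidin, he should confirm resistance by titration.

The membrane correction is a second problem, because at half the normal abundance it doubles the background. He should demonstrate dNADH activity above inhibited wild-type membranes before normalizing anything. Abundance should be reported on its own, from 100 µM dNADH and 500 µM APAD⁺ with piericidin and alamethicin, monitored at A400 minus A450 (3.16 mM⁻¹ cm⁻¹).

Should the variant prove inactive, that alone will not make the aspartate catalytic. Loss of a functional N2 iron–sulfur cluster is another explanation, and distinguishing them takes spectroscopy or a structure.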